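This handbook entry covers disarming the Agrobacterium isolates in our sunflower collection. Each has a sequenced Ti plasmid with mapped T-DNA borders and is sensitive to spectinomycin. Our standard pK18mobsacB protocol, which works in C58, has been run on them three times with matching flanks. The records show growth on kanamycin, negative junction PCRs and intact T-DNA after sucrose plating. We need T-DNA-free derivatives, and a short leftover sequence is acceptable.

1. Stop screening, because counterselection cannot supply a missing first crossover.
2. Build a borderless, replicating pVS1 donor to give recombination longer.
3. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB and eforRed outside, so color distinguishes replacement from persistence.
4. Grow eight transformants separately overnight without antibiotics to permit plasmid loss.
5. Plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, since red indicates backbone.
6. Verify by PCR from outside both arms, because color is not proof, then remove the cassette with Flp.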